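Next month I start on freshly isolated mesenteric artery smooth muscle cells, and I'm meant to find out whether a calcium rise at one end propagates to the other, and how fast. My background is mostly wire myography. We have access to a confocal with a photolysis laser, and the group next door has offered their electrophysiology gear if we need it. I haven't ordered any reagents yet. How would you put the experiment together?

I'd uncage IP3 in a small spot at one end of an intact, unpatched cell and follow calcium with a confocal line scan along its length. You won't need electrophysiology to start. Order Fluo-4 AM, Pluronic F-127, membrane-permeant caged IP3 (ci-IP3/PM), caffeine, ryanodine and thapsigargin, after checking that your laser's wavelength suits the cage. Near-UV is best, while 405 nm is less efficient.

Isolate cells with papain and dithiothreitol followed by collagenase in low-calcium solution, and allow a week or two to tune the digestion. Let them settle on glass, load with 2 to 5 µM Fluo-4 AM, about 1 µM caged IP3 and 0.02% Pluronic for 30 to 45 minutes at room temperature in the dark, then wash for 30 minutes. Use relaxed, elongated cells within about six hours.

Scan at 2 to 5 ms per line, record a second of baseline, and increase the flash until you get a reliable local response, leaving a minute or two between trials. Plot distance against time to half-maximal rise, and the slope gives velocity, probably tens of micrometers per second. A regenerative wave holds its amplitude and speed, whereas diffusion fades and slows. A rise that stays local may be real, so repeat with a little phenylephrine, since propagation can depend on background IP3.

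For controls, flash cells without the cage, and flash just beside a loaded cell to test for stray uncaging. Use 10 mM caffeine to confirm filled stores and 1 µM thapsigargin to test store dependence. Ryanodine probes ryanodine receptor involvement, but can also drain the store. Contraction will be your main nuisance, so measure the front before the cell shortens.

If you want to know whether calcium alone triggers propagation, uncage it from NP-EGTA instead, remembering that the cage adds buffering. Load it as the AM ester, even though that leaves its concentration unknown. Whole-cell loading can slow the spread and make it look faster in one direction, probably because the pipette keeps supplying fresh chelator.

Borrow the patch rig if the far end responds almost instantly, which suggests depolarization and calls for voltage clamp, preferably by perforated patch on ester-loaded cells. If ester loading is unreliable, adjust concentration and time before loading through a pipette. How much a pipette would distort the spread in your cells is uncertain, so check any speed or asymmetry against intact ones.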